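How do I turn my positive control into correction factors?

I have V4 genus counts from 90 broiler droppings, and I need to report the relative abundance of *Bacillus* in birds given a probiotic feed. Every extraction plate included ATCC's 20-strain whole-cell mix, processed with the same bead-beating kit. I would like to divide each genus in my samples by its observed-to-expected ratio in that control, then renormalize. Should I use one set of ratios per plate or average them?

Either version could make your birds' *Bacillus* look several times scarcer than it is. That ATCC product can yield around five times its nominal *Bacillus* share with otherwise satisfactory extractions, pushing the other shares down. Your correction would transfer this distortion to every bird, and agreement between plates would not reveal it.

First find out whether the error follows the kit or the product. Extract the ATCC mix and another supplier's whole-cell mock containing *Bacillus*, in duplicate, with your kit and one or two alternatives. Include blanks and matching DNA standards. For each genus, divide the observed share by its expectation, which is cell fraction times 16S copies, divided by the total of those products.

If every kit shows a large, similar excess in ATCC's mix but recovers the second mock, document it and use that mix for neither correction nor kit selection. If only your kit fails both, revisit your extraction.

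Provided your kit passes the interpretable mock, report uncorrected abundances, noting that kits can share biases. Little is known about variation among lots, so try a fresh one and check *Bacillus* by qPCR.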